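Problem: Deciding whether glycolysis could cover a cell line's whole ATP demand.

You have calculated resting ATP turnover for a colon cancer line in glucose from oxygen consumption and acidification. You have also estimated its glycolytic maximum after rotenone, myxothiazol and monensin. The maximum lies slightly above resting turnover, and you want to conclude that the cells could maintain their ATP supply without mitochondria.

Repeat the assay with sugar-free wells that receive the same drugs, and see whether their signal is as large as your margin. Such cells can display an apparent capacity of around a sixth of the glucose value, enough to erase a narrow surplus. The source is unknown and the size rests on little evidence, so measure it in your line.

Remedy:

1. Put glucose, glutamine-only and pyruvate-only cells on one plate with cell-free blanks. Keep starvation, injections and timing identical. Earlier readings cannot serve as the control, because glutamine wells may sit at zero until the drugs arrive.
2. Remove the blank rate, then divide acidification (mpH/min) by each medium's buffering power (mpH/pmol H⁺).
3. Deduct respiratory acid, about 0.95 times mitochondrial oxygen consumption for glucose at pH 7.4. With respiration fully blocked this deducts nothing, which is why the standard calculation leaves the background in.
4. Convert at one ATP per proton and divide by protein. This assumes negligible growth and is fully validated only for glucose.
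5. Record the glucose maximum G, each apparent sugar-free capacity B, and B/G. A positive B does not show that either fuel supports glycolysis.
6. With resting turnover D, calculate the surplus as G − D and as (G − B) − D within each independent experiment. Leave D unchanged, because it was measured before the drugs. Calculate any total capacity or flexibility index both ways too.

Interpretation: If both surpluses are reliably positive, the conclusion survives. If the sign changes, report the question as unresolved, since subtraction assumes that glucose wells share the background.

To resolve it, compare lactate release with proton production over one interval in glucose and glutamine wells. Avoid pyruvate, which can form lactate without net acid. An acid excess near B in glucose wells favors the smaller surplus, while matching rates favor the larger.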